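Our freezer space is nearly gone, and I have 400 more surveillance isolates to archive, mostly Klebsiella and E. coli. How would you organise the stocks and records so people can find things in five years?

I'd keep one cryovial per isolate at −80°C in broth with 15 to 20% glycerol, which takes just four 100-place boxes. If those won't fit, use 0.5 mL barcoded tubes in low 96-place racks.

- Number isolates consecutively and file them in that order, since species identifications can change.
- Use printed cryolabels, and label both box and lid.
- Keep one backed-up inventory with ID, freezer, rack, box, position, species, source, collection date and links to susceptibility and sequence results.
- Freeze from fresh, pure cultures, and scrape stocks without thawing.
- Name a curator to check locations and revive a few stocks annually.

Duplicate anything irreplaceable in another building's freezer, and clear out redundant stocks, with their owners' agreement, before you start.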